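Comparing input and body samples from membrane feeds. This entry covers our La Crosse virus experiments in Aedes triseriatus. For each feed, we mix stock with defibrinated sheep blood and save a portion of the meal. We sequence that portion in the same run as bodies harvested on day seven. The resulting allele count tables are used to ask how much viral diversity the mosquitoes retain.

1. Tabulate all twelve substitutions in genome orientation, because total diversity hides bias. Each X>Y rate is Y bases at consensus X sites divided by their total depth.
2. Compare every meal with the bodies. Blood may oxidize guanine, so scattered, rare G>U calls enriched only in meals suggest an inflated baseline.
3. Replace affected baselines with stock or an unaffected same-stock meal, to avoid exaggerating losses. Otherwise, exclude G>U at the affected frequencies from all samples.
4. Leave comparable spectra uncorrected, because the evidence is thin and filtering also removes real variants.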